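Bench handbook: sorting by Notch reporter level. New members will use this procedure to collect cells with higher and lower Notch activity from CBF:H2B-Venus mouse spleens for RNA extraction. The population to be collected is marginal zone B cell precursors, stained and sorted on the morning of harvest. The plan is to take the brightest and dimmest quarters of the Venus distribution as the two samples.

1. Gate live, single precursors with the standard panel, because cell identity determines how Venus is read. Dimness misleads in mature marginal zone B cells, about half of which are dim despite high Hes1, and it accompanies plasma cell differentiation in LPS culture. This sort collects neither population.
2. Draw the two Venus gates as planned. In precursors, Venus and the Notch target Hes1 rise together, so the ordinary reading applies.
3. Collect equal cell numbers into lysis buffer to keep inputs comparable, and label the bright sample as higher Notch activity and the dim sample as lower.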